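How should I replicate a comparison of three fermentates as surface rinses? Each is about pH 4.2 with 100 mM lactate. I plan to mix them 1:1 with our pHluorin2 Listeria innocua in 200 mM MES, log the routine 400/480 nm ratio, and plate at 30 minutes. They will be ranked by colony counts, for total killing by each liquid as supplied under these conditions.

**Best answer:** You have crude material going straight onto a reporter, where substances accompanying the active compound can spoil detection. Indeed, liquids like yours can dim pHluorin2 and remove both excitation peaks even with that buffer. Anyone inferring membrane damage would risk false calls both ways, and would have to neutralize and confirm the trough at 440 nm.

To mislead you, though, the fluorescence has to feed into your conclusion, and your ranking comes from colonies. The spectra may well collapse without making a count wrong. Any killing by acid and lactate belongs to the performance you want to measure.

Use the fermentates as supplied. Run three independent cultures on separate days, each with all three liquids and an untreated control, plate dilutions in duplicate, and compare log reductions with the culture as your replicate.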